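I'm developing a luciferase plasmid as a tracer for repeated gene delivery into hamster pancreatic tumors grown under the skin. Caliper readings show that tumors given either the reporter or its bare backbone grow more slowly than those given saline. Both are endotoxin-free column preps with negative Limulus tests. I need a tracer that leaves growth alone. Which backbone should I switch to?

The usual fix is a CpG-depleted backbone, but that overlooks co-purified bacterial stimulants that Limulus testing misses. Repurify first. Add 0.03 volumes of TE-equilibrated Triton X-114 to the DNA, vortex, ice for 15 minutes, and warm to 37°C for ten. Spin at room temperature and keep the upper phase. After three extractions, precipitate with isopropanol and wash with ethanol. Support comes from limited mouse work, so compare hamster growth curves using saline, original DNA, and extracted DNA. Consider redesigning only if the delay survives extraction.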